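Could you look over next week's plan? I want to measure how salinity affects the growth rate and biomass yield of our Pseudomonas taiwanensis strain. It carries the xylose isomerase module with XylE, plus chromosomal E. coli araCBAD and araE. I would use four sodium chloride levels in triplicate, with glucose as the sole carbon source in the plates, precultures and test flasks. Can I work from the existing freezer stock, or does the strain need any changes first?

Your stock is suitable. The gene that would give me pause in another experiment is araE, which causes long, erratic lags when this background grows on arabinose. That outcome varies among laboratories, so an arabinose project should begin by comparing clones with and without the gene. Your cells will see only glucose, however, and araE does not impair growth on glucose. Rebuilding would cost time without improving the measurement.

Streak the stock on glucose minimal agar and start three precultures from separate colonies. Use each to inoculate all four salt levels at the same starting density, keeping glucose concentration, temperature, fill volume and shaking constant. Read optical density often enough to get several points in exponential phase, and take the growth rate from the slope of its natural logarithm against time. For yield, divide the dry biomass formed by the glucose consumed, washing the pellets so that salt does not add to their weight.

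Go ahead next week with the strain as it is.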